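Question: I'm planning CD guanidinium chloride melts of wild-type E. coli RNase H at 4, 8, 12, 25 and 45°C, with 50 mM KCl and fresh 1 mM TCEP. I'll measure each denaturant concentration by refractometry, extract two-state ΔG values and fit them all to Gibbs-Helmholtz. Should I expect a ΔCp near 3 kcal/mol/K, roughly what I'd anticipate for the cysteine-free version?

Best answer: People usually warn about inaccurate denaturant concentrations, but your refractometry takes care of those. Look instead at what the analysis never gets to question, namely that the same description applies under all your conditions. If a built-in assumption slips during an experiment, the discrepancy is charged to the quantity being calculated. Lake researchers meet this when they assume their ammonium tracer stays equally enriched. Microbes add unlabelled ammonium, and the dilution is booked as slower oxidation.

Your built-in assumption is two-state unfolding, and ΔCp gets the bill. Three of your five temperatures fall where this protein looks more stable than the proper curve predicts. They will prop up the cold side and reduce the curvature, so expect a ΔCp that is clearly too low. You might then wrongly decide that the wild type exposes less surface on unfolding than the variant.

What you need to know is that its apparent ΔG plateaus below 15°C. This depends on one cysteine, which is why the variant misleads, and happens even overnight in TCEP. The mechanism hasn't been established.

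Move your main series to duplicates at 15, 25, 35, 42 and 50°C, assuming good baselines and no aggregation. Keep 4 and 8°C as diagnostics. As you drop the coldest points, ΔCp should climb and then steady. Quote the value fitted above the plateau, and state what you excluded.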